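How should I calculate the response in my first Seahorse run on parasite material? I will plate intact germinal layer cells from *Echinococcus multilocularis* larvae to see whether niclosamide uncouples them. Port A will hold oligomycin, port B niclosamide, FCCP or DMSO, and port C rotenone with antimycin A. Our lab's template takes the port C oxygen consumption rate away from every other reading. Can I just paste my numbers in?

Check port C first. In these cells the inhibitors can leave consumption unchanged despite active mitochondria, so your template could erase real respiration. This is unexplained and thinly documented. Record FCCP-stimulated cells for an hour with vehicle, normal and tenfold inhibitor doses, including cell-free wells and mammalian cells. If nothing responds, replace the stocks and check injection. Use the template if your cells drop to a plateau FCCP cannot lift. If only the mammalian cells respond, compare (after − before) / before at port B with DMSO, and confirm that the same niclosamide dose lowers TMRE fluorescence.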